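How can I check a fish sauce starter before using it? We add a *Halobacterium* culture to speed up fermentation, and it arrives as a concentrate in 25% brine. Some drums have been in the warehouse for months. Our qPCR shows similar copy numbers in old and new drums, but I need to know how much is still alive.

Copy numbers include dead cells. Exclude the leaky ones with propidium monoazide, but prepare them first, because brine weakens that dye and water bursts living cells. Resuspend in 2 M NaCl, 25 mM KCl and 15% sucrose, which *Halobacterium* tolerates, then loosen the S-layer with 5 mM EDTA for ten minutes. After dye and light, amplify around 580 bp. Dead cells should lag by ten-plus cycles, versus roughly six without EDTA or three with short amplicons. Only one strain underpins this, so confirm that fresh starter barely shifts and heat-killed starter shifts fully.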